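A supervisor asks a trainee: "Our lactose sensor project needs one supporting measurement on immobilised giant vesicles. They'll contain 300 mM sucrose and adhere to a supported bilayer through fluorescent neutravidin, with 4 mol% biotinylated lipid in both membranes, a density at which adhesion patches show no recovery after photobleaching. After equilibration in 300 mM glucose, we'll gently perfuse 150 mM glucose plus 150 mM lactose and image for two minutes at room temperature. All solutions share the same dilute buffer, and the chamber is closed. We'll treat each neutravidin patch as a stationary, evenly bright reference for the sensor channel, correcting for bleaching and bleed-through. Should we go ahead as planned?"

The lack of recovery after photobleaching tells me that the neutravidin is laterally immobile, but a patch could still be deformed mechanically. Water crosses a giant vesicle's membrane fast enough to matter within two minutes, and a substantial osmotic shock could drive it into the adhesion gap, opening blisters and making the patch uneven. So I need the size of the osmotic step.

Both external solutions contain 300 mM sugar in the same buffer, making the nominal step zero. Disaccharides and glucose are not perfectly equivalent, but I estimate a difference of only around 5 mOsm, or 1 to 2% of the total. The initial mismatch with sucrose has already relaxed during equilibration. A similarly small dilution of the liquid in a gap several nanometres thick would balance the new step, leaving little drive for blistering. Slight deflation could advance the contact rim, but should not rearrange the densely bonded interior.

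Could sugar permeation create a larger imbalance? Taking glucose permeability as roughly 10⁻¹⁰ to 10⁻⁹ cm/s, a vesicle of 10 µm radius needs days or longer to equilibrate, and the disaccharides are slower still. Two minutes is negligible, and the closed chamber prevents evaporation from concentrating the bath.

The new solution is about 10 g/L denser than the glucose, but remains lighter than the sucrose inside, and the change in buoyant force is under a piconewton. Gentle flow adds perhaps tens of piconewtons, shared across many thousands of biotin bonds, so neither should shift a patch. The refractive index rises by only about 0.004, too little to alter collection appreciably at the coverslip. Bleaching and bleed-through are already corrected.

I see no effect large or fast enough to undermine the patches as references during this measurement, so I would go ahead as planned.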